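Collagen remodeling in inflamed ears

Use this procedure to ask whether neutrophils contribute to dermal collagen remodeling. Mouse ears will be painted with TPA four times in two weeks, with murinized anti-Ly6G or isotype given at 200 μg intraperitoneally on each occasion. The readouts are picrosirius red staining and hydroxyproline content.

1. Count monocytes alongside neutrophils, gating without Ly6G. This regimen clears neutrophils but raises blood monocytes, so checking depletion alone misses a second change.
2. Compare absolute blood and ear counts with inflamed isotype controls, because neutrophil removal inflates other percentages.
3. If monocytes increase, repeat with rat 1A8 and its isotype. It produces no detectable increase here but depletes less fully, so verify substantial ear depletion and steady monocytes.
4. When a repeat is needed, credit collagen changes to neutrophils only if those checks pass and both regimens agree.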